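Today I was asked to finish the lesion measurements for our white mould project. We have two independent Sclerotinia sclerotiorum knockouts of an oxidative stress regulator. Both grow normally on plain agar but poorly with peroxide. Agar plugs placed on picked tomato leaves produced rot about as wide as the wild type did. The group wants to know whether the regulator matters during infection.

I cannot answer no yet. Botrytis detoxification mutants, including those lacking the regulator AP1, can look healthy on picked tomato while struggling on attached leaves of other plants. That evidence is slim and may not transfer to Sclerotinia, so I need a pilot, including tomato both on and off the plant.

Then I will run both knockouts and their parent together on tomato and intact bean, Nicotiana benthamiana and Arabidopsis. I want three runs, five plants per host and three sites per strain on each plant. Plugs must match in age, and I should remember that established hyphae might tolerate oxidants better than spores.

I will count successful infections, subtract the plug footprint from lesion area, and express sizes relative to the parent within each host and run. Fitting strain, host and strain × host, with run and plant effects, will tell me whether to report hosts separately.

If a defect appears, I will calculate mutant/parent on RBOHD activation-impaired Arabidopsis and divide by mutant/parent on normal plants. A quotient convincingly above one would implicate the plant's oxidative burst.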